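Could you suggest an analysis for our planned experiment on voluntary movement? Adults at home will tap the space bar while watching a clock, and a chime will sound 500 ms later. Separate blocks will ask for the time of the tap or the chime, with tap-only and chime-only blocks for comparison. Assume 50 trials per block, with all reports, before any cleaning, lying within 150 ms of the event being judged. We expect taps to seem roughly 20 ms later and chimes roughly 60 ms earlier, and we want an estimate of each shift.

Ordinary baseline-corrected means will serve you well.

They become misleading when some answers land on the event that was not requested, as happens in online clock tasks with interleaved delays. Those answers move a mean inward by about their frequency times the delay. At your delay, a rate of 4% would supply the entire 20 ms you expect for taps. Data like that call for fitting each person separately and showing results with and without those best described by false reports.

Your 150 ms range settles the matter. The events are 500 ms apart, so no answer comes within 350 ms of the wrong one, and there are no far-flung lapses either. Because that range applies before cleaning, trimming has hidden nothing.

1. Convert each clock reading to milliseconds and subtract the true time of the judged event, allowing for the hand passing the top of the dial. Positive errors then mean late reports.

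2. Average these errors for each participant in each of the four conditions.

3. Calculate the action shift as the mean tap error with the chime minus the mean tap error without it. Binding makes this positive.

4. Calculate the outcome shift as the mean chime error after a tap minus the mean error for the chime alone. Binding makes this negative.

5. Average each shift over your n participants. Its 95% confidence interval is the mean ± t × SD/√n, where SD is the standard deviation of the individual shifts and t is the critical value for n − 1 degrees of freedom.

6. Show the individual shifts and state the range of the raw errors, so readers can see that the answers stayed near their targets.

Keep the whole sample, and present the two mean shifts with their intervals as your binding estimates.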